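A muscle physiologist would naturally assume that glucose and amino acids are enough for making protein. Yet isolated mouse muscle stretched in such a buffer activates growth signalling without detectably increasing synthesis. In complete medium it does both, possibly thanks to additional nutrients. Supplying raw material, then, doesn't guarantee that cells can put it to use.

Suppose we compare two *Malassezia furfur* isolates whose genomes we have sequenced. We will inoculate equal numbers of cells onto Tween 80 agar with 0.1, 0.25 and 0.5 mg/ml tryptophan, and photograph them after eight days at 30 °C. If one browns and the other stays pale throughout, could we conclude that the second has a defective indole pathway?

Notice that we vary the raw material while the thin background never changes. If something else is limiting, every dose can fail for the same reason. Our tryptophan matches the muscle's amino acids, and our agar its buffer. We could underrate the pale isolate and spend months seeking a broken gene that isn't there.

The conclusion wouldn't follow. Across this very range, Tween 80 agar can make one capable strain look weak while another browns strongly. Carbon and inorganic sulfur affect pigmentation as well as nitrogen, though missing sulfur hasn't been proved to be the cause. Repeat the series, with a tryptophan-free control, on peptone-free mDixon. If the isolate is still pale, retest on a glucose, salts and lipid medium containing sulfate. Call it a low producer only after comparable growth, pallor on both bases, and low indoles by LC-MS.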